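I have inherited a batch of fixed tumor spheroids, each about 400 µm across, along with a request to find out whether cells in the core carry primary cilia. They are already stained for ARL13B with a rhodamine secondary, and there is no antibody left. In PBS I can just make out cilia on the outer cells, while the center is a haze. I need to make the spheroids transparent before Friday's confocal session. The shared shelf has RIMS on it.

I have very little brightness to spare. Rhodamine is a xanthene, and the iohexol in RIMS dims that dye family in proportions that grow with concentration. At 80-88% w/v, it could leave me with transparent spheroids and invisible cilia. I need less iohexol, with other solutes supplying the refractive index.

I will make OPTIClear from 3.2 g iohexol, 2.0 g N-methylglucamine and 2.05 mL 2,2'-thiodiethanol in water, adjusted to pH 7-8 with HCl and brought to 10 mL. Washed spheroids get at least three times their volume for six hours at 37 °C, rocking gently. I will mount them in that liquid, image straight away and return them to PBS.

Even 32% iohexol may cost signal, and I am borrowing a method used mainly on brain. I will therefore image spares before and after each medium at fixed settings. Surface intensity minus background, divided by the equivalent PBS value, gives me retention. Whichever medium is brightest while still resolving the core after Friday's expected delay gets the whole batch.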